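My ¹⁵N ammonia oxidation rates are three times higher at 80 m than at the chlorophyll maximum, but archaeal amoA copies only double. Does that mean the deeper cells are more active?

Possibly, but those numbers alone do not show it. Three times the rate with twice the copies is 1.5 times the rate per copy, and qPCR and extraction variability can easily produce a difference that size. The direction is plausible, since ammonia oxidizers at the chlorophyll maximum face more light and more competition from phytoplankton.

Check the uncertainty first. Calculate rate per copy for independent water samples, then put a confidence interval on the ratio between depths, working in logs. If both rates and both abundances each have a 20% standard error, the 95% interval runs from roughly 0.7 to 3.3, which comfortably includes no difference.

Next, look at the tracer calculation. Use the measured ambient ammonium at each depth to get the initial labeled fraction. The same spike can stimulate oxidation more where ammonium is scarce, as it may be at 80 m. Meanwhile, faster regeneration at the chlorophyll maximum dilutes the label, and phytoplankton consume both tracer and product, lowering the apparent rate there. A time course that flattens only in the shallower water would point to these effects, but dilution could explain much of a 1.5-fold difference even with nearly straight curves and tight replicates.

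Then check the counts. Rerun the extracts at a tenfold dilution to test for inhibition, and make sure your primers cover both the shallow and deep water column clades (WCA and WCB). Missing the deep clade would inflate the rate per copy at 80 m. These archaea generally carry one amoA copy per genome, but DNA also counts inactive cells, so a higher average could simply mean that a larger share is active.

Next time, take DNA and rate samples from the same Niskin bottles on at least three casts, add a DNA recovery standard, and run three or four tracer concentrations at both depths. Track ammonium's ¹⁵N fraction and calculate rates from its time average. Alternatively, if oxidation is fast enough to dilute a nitrite label measurably, parallel ¹⁵N nitrite bottles with matched additions give a rate independent of ammonium labeling. If the difference survives either check at comparable ammonium concentrations, you have a good case. For now, I would write that apparent rates were threefold higher at 80 m, with greater archaeal abundance accounting for much of the increase.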